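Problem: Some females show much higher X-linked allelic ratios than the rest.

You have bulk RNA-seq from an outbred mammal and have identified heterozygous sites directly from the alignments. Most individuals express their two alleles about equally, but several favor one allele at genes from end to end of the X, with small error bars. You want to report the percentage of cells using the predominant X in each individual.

Skewed inactivation is one explanation, but imbalance extending to the autosomes looks the same on the X. Precision, uniformity and reference-bias filtering do not separate the two. Pooling, contamination and chimerism are possible sources, though none is established. The deciding test is in steps 4 and 5, and every sample needs it.

1. Clean the sites. Correct mapping bias, demand ten reads for each allele, and use only the best-covered SNP in each gene. Remove SNPs whose reference fraction, averaged over samples, is outside 0.40–0.60.

2. Exclude pseudoautosomal and escape regions. Locate them as megabase bins averaging under about 0.65 in samples provisionally at 0.70 or above. Reduce both numbers if few samples are skewed.

3. Replace each reference fraction r with x = max(r, 1 − r). Provided ten or more SNPs remain, obtain the maximum-likelihood fit of Normal(x; μ, σ) + Normal(x; 1 − μ, σ), restricting μ to 0.5–1.

4. **Put the two autosomes that best match the X in size through the same calling, filters and fit.** Expect 0.50–0.60 when they are balanced, and verify that range in your dataset.

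5. **Discard every sample with either autosome at or above 0.60.** Plot one autosome against the other, and each against the X. If all three are elevated, the effect is global and the X value is not a cell fraction. If only one autosome is elevated, another allelic effect may be at work and could involve the X.

6. For the samples left, report 100μ as the approximate percentage of cells sharing an active X of unknown parental origin. Describe unchecked values only as allelic imbalance.

The screen is empirical and cannot catch artifacts confined to the X. X estimates below 0.60 may simply reflect balance. Do not use this procedure on highly inbred animals, and obtain DNA genotypes to detect near-complete skew.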